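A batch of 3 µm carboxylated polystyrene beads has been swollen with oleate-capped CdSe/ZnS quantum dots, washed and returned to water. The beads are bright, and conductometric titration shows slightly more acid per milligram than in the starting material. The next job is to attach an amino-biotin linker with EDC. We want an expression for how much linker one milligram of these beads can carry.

Begin with what each measurement counts. Let the original bead have T titratable carboxyls, of which only a fraction f can couple to an amine. Its capacity is fT.

Although hydrophobic, the dots collect at the bead surface, where they probably bind and block some number B of the usable groups. Their oleate apparently contributes groups that protons reach but amines cannot. If D is the net change in titratable groups, then:

Titrated total = T + D

Coupling capacity = fT − B

The first quantity reveals neither f nor B, so it can rise while capacity falls. Dot-free beads give only fT, and after swelling as little as a third of that may remain. That fraction rests on limited evidence and the mechanism is inferred, so we need a signal produced by coupling to the loaded beads themselves.

1. Activate a known mass m, about 5 mg, with excess EDC/sulfo-NHS in MES at pH 5 for an hour.
2. React overnight in phosphate at pH 8 with N-APPA, an amine bearing a pyridyl disulfide. If a larger dose gives no more signal, the usable sites are saturated.
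3. Wash out free reporter, leaving one disulfide per coupled site.
4. Add about 4 mM TCEP for 45 minutes. Each disulfide releases one 2-thiopyridone.
5. Pellet, wash twice and pool the supernatants, leaving the scattering, absorbing beads behind. Read the blank-corrected absorbance A at 343 nm.

By the Beer–Lambert law, the concentration is A/(εl), where ε is 8,000 M⁻¹cm⁻¹ and l is the path in cm. A pool of V mL therefore contains 10⁶AV/(εl) nmol, giving:

**Capacity in nmol/mg = 10⁶AV/(εlm)**

Run replicates beside unloaded beads, with a no-EDC control for adsorption and a solvent-only control for swelling. Plan the biotin coupling from the loaded beads' value.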